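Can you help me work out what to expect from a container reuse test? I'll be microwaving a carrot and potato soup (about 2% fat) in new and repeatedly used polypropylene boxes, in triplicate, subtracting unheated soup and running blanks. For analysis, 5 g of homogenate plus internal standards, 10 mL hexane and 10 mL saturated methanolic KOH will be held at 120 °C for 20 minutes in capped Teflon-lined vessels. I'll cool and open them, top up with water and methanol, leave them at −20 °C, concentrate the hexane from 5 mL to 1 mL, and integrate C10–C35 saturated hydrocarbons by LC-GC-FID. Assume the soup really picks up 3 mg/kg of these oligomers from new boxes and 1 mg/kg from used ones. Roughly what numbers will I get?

Your results would run low if the oligomers stayed in the soup or escaped during workup. However, 5 g of soup holds only about 0.1 g of fat, which that excess of hot KOH readily saponifies while breaking down the matrix. Saturated hydrocarbons resist alkali and partition strongly into hexane, and the vessels stay sealed until cool. Concentrating to 1 mL may lose a little near C10, but that is a small part of the range, and your internal standards correct for volume and general handling losses.

After subtraction, expect about 3 mg/kg from new boxes and 1 mg/kg from used ones, roughly a threefold difference.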